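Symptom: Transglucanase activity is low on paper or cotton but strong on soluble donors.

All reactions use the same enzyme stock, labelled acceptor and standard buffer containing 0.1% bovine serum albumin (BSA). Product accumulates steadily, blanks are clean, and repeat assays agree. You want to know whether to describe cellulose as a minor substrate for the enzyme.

Possible cause: Routine BSA levels can leave activity on cellulose selectively depressed, probably through adsorption of enzyme to the fibres. This bias can be perfectly reproducible.

Action:

1. Test every donor with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, holding cellulose loading at about 20 µl per 20 mg. Around 3% may greatly improve the cellulose rate with little change elsewhere. Improvement on all donors suggests general stabilisation.

2. Check retention at each level. Keep enzyme on cellulose overnight in a humid chamber without acceptor, extract with buffer for about six hours, and assay the extract on a soluble donor. Express this as a fraction of the activity of an identically handled cellulose-free control. A fraction that grows with BSA supports adsorption.

3. Repeat the comparison at the smallest dose giving nearly full cellulose activity, and report the dose. Evidence across enzymes is thin, so determine your own.

If activity stays low: Repeat the titration on cellulose pretreated with 6 M NaOH, which can give roughly tenfold more activity, and report both forms. Never interpret a BSA-dependent ratio as donor preference.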